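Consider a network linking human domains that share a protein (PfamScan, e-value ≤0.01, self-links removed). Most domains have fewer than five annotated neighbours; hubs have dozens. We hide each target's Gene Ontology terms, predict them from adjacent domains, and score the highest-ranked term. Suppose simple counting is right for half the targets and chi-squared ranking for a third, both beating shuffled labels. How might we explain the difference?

I start with what differs between the methods, given that they see the same neighbours. Counting rewards the most frequent term, while chi-squared divides the squared departure from expectation by the expected count. With four neighbours, a term seen once with a background frequency of 0.1% scores about 250. A term seen three times with a background of 20% scores about 6. A single rare annotation can therefore overwhelm a real consensus, and most targets here have neighbourhoods that small.

I wonder whether ignoring domains two links away matters. It could cost both methods some information, but both face the same restriction, and expanding through hubs would add many unrelated functions. I don't see it as a reason to distrust the comparison.

I am less willing to assume that term frequency cancels. Common, broad terms are easier to match, and counting favours them, so the two methods need not have the same shuffled baseline. Baselines about 17 percentage points apart would account for the whole gap. I would compare each with its own shuffle, although that would change the interpretation of the advantage rather than which method matches more often.

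My explanation is that neighbouring domains do share function, but chi-squared overpromotes rare terms when expected counts are tiny, while counting picks better-supported, commoner terms that this scoring rewards. Counting is the better predictor of a correct first term here, though not necessarily of a more informative one. I would expect chi-squared's extra misses to be mostly rare terms carried by one neighbour.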